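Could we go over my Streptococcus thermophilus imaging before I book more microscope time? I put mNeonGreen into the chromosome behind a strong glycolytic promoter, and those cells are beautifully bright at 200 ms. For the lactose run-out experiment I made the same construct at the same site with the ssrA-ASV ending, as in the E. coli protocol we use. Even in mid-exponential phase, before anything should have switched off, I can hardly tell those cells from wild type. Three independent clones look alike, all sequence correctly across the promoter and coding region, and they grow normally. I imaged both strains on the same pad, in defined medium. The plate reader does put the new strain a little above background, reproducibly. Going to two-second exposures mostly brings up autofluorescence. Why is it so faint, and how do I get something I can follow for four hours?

Most likely the tag is working too well, and I'd switch to the LDD ending. ASV gives moderate turnover in E. coli, but in S. pyogenes it can leave single-copy mNeonGreen almost invisible by widefield. Your bright untagged strain and three correct clones make the promoter, medium and microscope unlikely culprits, and the plate reader signal fits a small surviving pool. I'd hold off booking imaging time.

Although often treated as stable, LDD keeps S. pyogenes visible while decaying with a half-life of roughly three hours. That would suit your window, though it can't resolve minutes and needs checking in S. thermophilus. Use your species' own full ssrA tag, change its last three residues to LDD and integrate at the same site. As backups, build a couple with only one acidic substitution or a short truncation. Their order is hard to predict, so screen them in the plate reader beside wild type and the untagged strain, then check visibility on a pad.

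The less likely explanation is that the added sequence impairs folding or lowers the transcript level. A bright LDD version would argue strongly for degradation, since it is nearly the same fusion. Recovery of ASV fluorescence in a clpX or clpP mutant is the direct test, if you can get one. If every variant stays dim, try a short flexible linker or superfolder GFP.

For the brighter candidates, block translation with chloramphenicol at a concentration that stops growth and read every 10 minutes for three to four hours. Choose by visibility first, ideally at least five times autofluorescence, because tags can cost far more brightness than their half-lives suggest. Then take the mildest tag that loses about half its signal within your window, and expect cells to dim without going dark. Image every 10 to 15 minutes at 200 to 500 ms.

Repeat that chase in lactose-exhausted cells, because ClpXP needs ATP and degradation may stall just when you need it. Keep the medium well buffered and run the untagged strain alongside, since acidification also dims fluorescence.

If no tag gives a useful compromise, follow the untagged strain and take the rate of increase in total fluorescence per lineage as promoter activity, confirming shutoff by RT-qPCR.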